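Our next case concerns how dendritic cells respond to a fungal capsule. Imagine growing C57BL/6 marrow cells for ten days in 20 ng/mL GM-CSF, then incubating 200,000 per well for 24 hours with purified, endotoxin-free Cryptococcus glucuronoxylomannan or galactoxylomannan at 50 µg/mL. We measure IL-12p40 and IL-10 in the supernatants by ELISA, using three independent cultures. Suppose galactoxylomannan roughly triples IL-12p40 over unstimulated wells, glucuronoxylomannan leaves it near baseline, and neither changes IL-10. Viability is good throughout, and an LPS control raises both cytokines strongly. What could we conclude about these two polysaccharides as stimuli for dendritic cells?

We first check that the cells could respond. They remained viable and made both cytokines with LPS, so the flat readings do not reflect dead cells or a failed ELISA. Because the preparations are endotoxin-free, we can credit the IL-12p40 rise to galactoxylomannan.

We might wonder whether 50 µg/mL is too little to reveal a response. That is already a substantial dose for a purified stimulus, thousands of times the mass concentration at which LPS works, and it is enough for galactoxylomannan to act on these very cells. A higher dose might change the size of the response, but we do not need maximal stimulation to compare the two at the same concentration.

We conclude that, at 50 µg/mL over 24 hours, the two capsule components differ as stimuli for these dendritic cells. Galactoxylomannan is a modest stimulus, roughly tripling IL-12p40 without inducing IL-10, whereas glucuronoxylomannan induces little or none of either cytokine.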